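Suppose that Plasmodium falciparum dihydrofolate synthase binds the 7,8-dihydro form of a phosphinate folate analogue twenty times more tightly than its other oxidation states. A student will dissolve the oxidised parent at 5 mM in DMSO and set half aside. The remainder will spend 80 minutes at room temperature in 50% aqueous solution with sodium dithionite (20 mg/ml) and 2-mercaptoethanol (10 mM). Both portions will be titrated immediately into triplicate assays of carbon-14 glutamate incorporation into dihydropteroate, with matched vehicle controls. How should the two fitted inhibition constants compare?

Dithionite at room temperature reduces folate-type pterins mainly to the 7,8-dihydro form, and the phosphinate group should be unaffected. Could incomplete reduction erase the difference? Dithionite at 20 mg/ml is roughly 100 mM, a large excess over about 2.5 mM analogue, and 80 minutes should be ample. Mercaptoethanol and immediate use limit reoxidation. Even 80% conversion would give about a sixteenfold gain in affinity. Matched vehicles account for carried-over solvent and reductant.

With concentrations corrected for the twofold aqueous dilution, the treated portion should give an inhibition constant close to twenty times lower than that of the oxidised parent.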